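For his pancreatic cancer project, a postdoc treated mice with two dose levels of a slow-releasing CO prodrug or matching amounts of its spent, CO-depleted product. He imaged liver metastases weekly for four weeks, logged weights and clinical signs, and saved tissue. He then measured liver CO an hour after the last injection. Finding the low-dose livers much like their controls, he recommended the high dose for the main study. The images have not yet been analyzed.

The recommendation should wait for the images. Liver contains a substantial, variable amount of endogenous CO, and a slow donor can act without measurably increasing it. His reading at one time point cannot show that the low dose was inactive.

He already has the right controls. Before opening the imaging files, he should define a worthwhile reduction in growth. For each dose and its spent product, he should then fit log(signal) = a + b×day + c×treatment + d×day×treatment with generalized estimating equations, grouping observations by mouse. The dose to advance is the lowest that is tolerated, achieves that reduction and has a 95% confidence interval for d below zero. A wide interval may call for more mice.

The saved tissue allows a histological check, with nuclear SP1 staining as an unvalidated supporting marker. Any change of schedule should be tested concurrently at the same weekly total.

If the low dose passes, it should go forward despite its unchanged liver CO. Those values belong in the report as a description of the tissue.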